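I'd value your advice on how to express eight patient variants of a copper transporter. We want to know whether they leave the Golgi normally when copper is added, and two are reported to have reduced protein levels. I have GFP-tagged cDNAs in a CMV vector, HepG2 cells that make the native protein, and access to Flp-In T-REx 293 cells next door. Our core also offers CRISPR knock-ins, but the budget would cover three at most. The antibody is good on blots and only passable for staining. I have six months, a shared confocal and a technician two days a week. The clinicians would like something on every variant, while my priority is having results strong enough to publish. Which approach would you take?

I would put all eight variants into Flp-In T-REx 293 cells, then confirm the two or three most informative as HepG2 knock-ins. Inducible expression from one locus gives the clinicians a fair comparison of every variant, and the knock-ins give reviewers endogenous evidence. Transient CMV expression can overload trafficking and disguise instability.

- In months one and two, subclone into pcDNA5/FRT/TO, including wild type and a known trafficking-defective control. Co-transfect with pOG44 in ninefold excess and keep hygromycin-resistant pools, which saves your technician picking clones. Titrate doxycycline from about 0.1 to 10 ng/ml in tetracycline-free serum, using the lowest dose you can image.
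- In month three, compare copper depletion (200 µM BCS overnight) with 100 µM copper chloride for two to four hours, then washout. Confirm that wild type leaves and returns before screening. Measure the fraction of GFP within a TGN46 mask, blinded, in about 50 cells per condition across three experiments. Include an ER marker, since never reaching the Golgi can be mistaken for leaving it.
- In months four to six, make and analyse the knock-ins, ideally two clones each. Meanwhile, blot all variants and run cycloheximide chases on the two low-abundance ones to test for faster degradation.

Book the core and validate the HepG2 assay now, because cloning these cells is the step most likely to overrun. In particular, check whether your antibody can show native protein leaving the Golgi, using siRNA to confirm specificity. If it cannot, the knock-ins will need a tag, and tagged wild type will take one of your three slots.

If the core needs more than about ten weeks, order one HepG2 knockout immediately instead, and rescue it with low-level lentiviral expression. That is also the better route if wild type traffics poorly in 293 cells, and it can cover all eight variants.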